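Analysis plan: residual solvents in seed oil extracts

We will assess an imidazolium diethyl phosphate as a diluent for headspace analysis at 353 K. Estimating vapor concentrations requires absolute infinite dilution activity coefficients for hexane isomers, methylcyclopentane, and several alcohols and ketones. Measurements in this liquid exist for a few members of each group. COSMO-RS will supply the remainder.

We will select the calculation level separately for each solute family, comparing the inexpensive BP-SVP-AM1 alongside BP-TZVP and BP-TZVPD-FINE. Adopting FINE throughout could overstate alkane volatility roughly tenfold and promise sensitivity that the assay lacks.

We expect BP-SVP-AM1 to be nearest for hydrocarbons, though low, and BP-TZVP to be lower again. We expect FINE to win for alcohols and ketones. This ordering is only a starting assumption for imidazolium, and findings differ among laboratories, so our measurements will decide.

Inputs will match each parametrization, with AM1 geometries and BP/SVP COSMO single points for BP-SVP-AM1. Coefficients calculated with separate ions will be halved unless the software has already converted them.

For every family and level, we will report the mean and root mean square of ln(predicted/measured) and adopt the level with the lowest root mean square. We will not select on percentage error, which favors underestimation, or on rank correlation, which conceals bias.

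Measured coefficients will take precedence. Detection limits based on predictions will be recalculated with those coefficients doubled and halved.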